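A yeast geneticist would naturally assume that a gene is irrelevant to a form of death if deleting it saves no cells. But when resting yeast are killed by glucose alone, some deletions fail at the standard concentration and protect strongly at a lower, equally lethal one. Surplus glucose possibly bypasses individual pathways.

Similarly, prostate cancer cells on an androgen receptor blocker form stress granules, clusters of RNA and protein, more slowly after receptor knockdown. Only gentle stress reveals this, probably because intense stress overrides the receptor's support. In each case, excessive provocation erases a difference.

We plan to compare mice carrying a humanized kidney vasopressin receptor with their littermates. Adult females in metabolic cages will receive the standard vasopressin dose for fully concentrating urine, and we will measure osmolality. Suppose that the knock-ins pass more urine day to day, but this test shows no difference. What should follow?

A test that forces an outcome to its limit leaves little room for partial weakness to show.

| System | Strong input | What may be missed |
|---|---|---|
| Yeast | Glucose | Protection by a deletion |
| Cancer cells | Chemical stress | Slower assembly |
| Mice | Vasopressin | Lower receptor sensitivity |

The receptor might therefore be acquitted wrongly. This remains a suspicion for vasopressin, but natural agonists can conceal such defects. Mice with the human appetite receptor MC4R differ from wild types at roughly 40 pmol of α-MSH injected into the brain, but not at 200 pmol.

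Next, find the least vasopressin that dependably concentrates littermates' urine, using three- to fivefold steps. Give both genotypes vehicle, that amount and five times more, and test the genotype-by-dose interaction. A shortfall at only the smaller amount would indicate reduced sensitivity.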